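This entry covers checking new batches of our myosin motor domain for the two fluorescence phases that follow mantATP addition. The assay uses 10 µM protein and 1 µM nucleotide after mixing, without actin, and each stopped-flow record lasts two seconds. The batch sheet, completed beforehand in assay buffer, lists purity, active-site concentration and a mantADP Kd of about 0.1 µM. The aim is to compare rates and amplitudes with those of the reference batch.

Use mantATP as usual and fit the traces directly. Changing analogs is warranted when weakly bound diphosphate leaves the enzyme and its fading offsets a slow rise. Here the listed Kd is a hundredth of the protein concentration, so 10/(10 + 0.1), or 99%, of the product remains bound and no such offset arises.

1. Match the reference buffer, temperature and active-site concentration, because each affects the observed rates.

2. Shoot mantATP against buffer to establish the free-nucleotide baseline and detect photobleaching.

3. Collect about five traces with protein and average them, since the smaller phase is easily lost in noise.

4. Fit one exponential and then two, keeping the second only if it removes systematic residuals. Extra parameters always improve a fit slightly.

5. Compare rates and relative amplitudes with a reference aliquot run that day, which controls for instrument drift.

6. Repeat any discrepant measurement with a fresh aliquot. If the difference persists, record it as a batch difference, because escaping product cannot account for it.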